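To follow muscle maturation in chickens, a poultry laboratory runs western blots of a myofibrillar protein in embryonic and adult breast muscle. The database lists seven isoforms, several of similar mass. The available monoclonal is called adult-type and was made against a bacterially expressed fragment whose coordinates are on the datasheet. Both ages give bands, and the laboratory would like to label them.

Align each isoform's translated sequence with the full immunizing fragment before naming any band. The reason comes from how a band forms.

Splicing assembles transcripts from overlapping sets of exons. Changes confined to untranslated regions create new database names without new proteins, so first collapse the seven entries into distinct sequences. Coding changes often preserve part of a variable region, so an embryonic protein can carry some of an "adult" fragment.

The antibody needs only its own small site within that fragment. Divide the fragment into blocks according to which proteins contain them. A protein with every block should give a band, while one with some blocks might. The name "adult-type" cannot decide between these cases.

Resolve the uncertain proteins by expressing tagged copies separately, alongside empty vector. Detect the monoclonal and a different species' anti-tag antibody in separate channels, counting tag-only bands as true misses.

The likely epitope block is common to all binders and missing from all nonbinders. Label each muscle band with every size-compatible isoform carrying it. If everything binds, you can narrow the site only to the shared sequence.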